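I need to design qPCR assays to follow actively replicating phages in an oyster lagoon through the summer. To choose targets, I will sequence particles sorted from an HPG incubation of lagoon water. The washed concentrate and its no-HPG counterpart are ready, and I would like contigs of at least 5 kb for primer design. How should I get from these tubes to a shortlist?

Click both concentrates for six hours using argon-purged solutions and highly diluted dye. Each fresh 250 µL mixture needs 0.1 µM AF647-picolyl-azide, 25 mM aminoguanidine, 25 mM sodium ascorbate, 2.5 mM THPTA and 0.5 mM CuSO₄. Cap with little headspace and leave in a dark drawer at room temperature.

Stopping at 30 minutes to spare the DNA could cost you good targets, because faint virions never reach the collection tube. Extended labeling without oxygen can lift them clear of background and remains compatible with contigs over 5 kb.

Next, rinse on 100 kDa filters, counterstain with SYBR Gold and keep cold. Within 12 hours, sort about 100,000 particles exceeding the control's AF647 signal. After liquid nitrogen freezing, alkaline treatment and multiple displacement amplification, sequence and design primers against unique regions of confidently viral contigs.

Some waters may need less time, and the evidence is slim, so compare half-hour portions of both tubes at the same settings. Validate your primers on unamplified lagoon DNA before the season starts.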